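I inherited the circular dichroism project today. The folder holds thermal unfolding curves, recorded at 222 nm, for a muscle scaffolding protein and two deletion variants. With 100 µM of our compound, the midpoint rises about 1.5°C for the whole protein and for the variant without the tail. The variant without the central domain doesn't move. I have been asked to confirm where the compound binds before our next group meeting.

The natural first move is to repeat the melts at several doses and then name the central domain. But weak sticking to a hydrophobic patch could also repeat, grow with dose, and vanish with that domain. Even a detergent can do this. Reading ellipticity doesn't protect me, because the stabilization happens in the sample whatever the detector.

So I'll melt all three proteins with vehicle, compound, and 100 µM CHAPS, matching buffer and solvent, and subtract the vehicle midpoints. Reports from other labs are mixed, and detergents can destabilize as well as stabilize, so I must measure the sign and size here, with replicates.

Whatever that shows, I need independent saturation data. I'll book surface plasmon resonance, include a known ligand, and run twofold dilutions from 200 µM if the compound stays dissolved. I want a plateau no higher than the immobilized protein response times the compound-to-protein mass ratio, followed by calorimetry for stoichiometry. If CHAPS matches and nothing saturates, my slide will report a domain-dependent interaction with no evidence of a specific site at these concentrations.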